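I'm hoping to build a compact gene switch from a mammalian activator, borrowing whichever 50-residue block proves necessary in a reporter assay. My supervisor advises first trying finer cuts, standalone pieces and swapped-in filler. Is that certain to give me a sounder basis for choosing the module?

Yes, although it cannot guarantee a portable module. Without it you might borrow the wrong block, since large deletions can inactivate an intact neighbor while sparing expression and other functions. One E1A activity behaves this way in reporter assays in one cell line, so check your activator too.

Remove successive windows of 10 to 25 residues across the block and both flanks. Test fragments lacking the block. Give inactivating windows, especially linkers, same-length scrambled replacements, and assay every activity, reading rescue as probable spacing. Build from a piece that works alone with the original specificity.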